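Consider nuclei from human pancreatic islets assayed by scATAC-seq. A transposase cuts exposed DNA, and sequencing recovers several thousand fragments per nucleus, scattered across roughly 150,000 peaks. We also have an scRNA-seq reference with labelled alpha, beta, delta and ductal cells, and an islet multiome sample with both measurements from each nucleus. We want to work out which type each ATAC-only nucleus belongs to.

Model a peak's count as Poisson with mean λ, far below one. Its relative noise is 1/√λ. Summing m similar, independent counts reduces this to 1/√(mλ), so four halve it. Pooling can therefore repay the loss of distal enhancers, even though paired data permit using peaks directly.

Accordingly, total each gene's fragments, including 2 kb upstream, identically for multiome and query. Score multiome RNA against the reference, regress those scores on the normalized totals, and assign query nuclei their highest predicted label. This mechanism remains unproven, so compare against peaks on withheld multiome nuclei.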